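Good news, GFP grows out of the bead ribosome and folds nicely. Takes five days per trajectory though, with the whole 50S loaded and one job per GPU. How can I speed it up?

Crop the ribosome first. Keep beads within about 30 Å of the tunnel axis, plus the surface within 50 to 60 Å of the exit. Freeze them and make sure forces between ribosome beads are never computed, since freezing alone often doesn't skip them. In OpenMM, use interaction groups.

Then try four to eight trajectories per GPU under NVIDIA MPS, because one small system rarely fills a card. If you have spare CPUs, benchmark one trajectory per core too.

Once the released chain has moved clear, delete the ribosome entirely. GFP can't complete its barrel until the last strand emerges, so this stage may be much of your runtime.

Check folding curves against your full 50S runs before switching. Leave the growth rate alone, as changing it can alter the pathway. Even though GFP folds late, adding residues faster than the chain diffuses down the tunnel may crowd it and artificially increase native contacts.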